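**Separating suppression from cell loss**

A dying sensory neuron grows no axon. This matters when cultures express a fragment that dislodges the scaffold AKAP9 from the Golgi, because several days of expression reduce survival, and deaths are counted as blocked regrowth. Any tool tolerated briefly may, with longer use, produce the very deficit under investigation.

*Worked case*

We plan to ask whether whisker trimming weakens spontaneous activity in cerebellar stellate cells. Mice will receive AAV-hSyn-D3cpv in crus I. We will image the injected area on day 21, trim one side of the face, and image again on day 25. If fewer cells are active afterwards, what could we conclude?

The later measurement also carries the longer exposure, so advancing injury would push it downward regardless of treatment. The vector matches the fragment, and lost activity matches absent growth, although the mechanism of death here is unknown. The decline could not be credited to trimming, and even the baseline would be suspect.

These interneurons can be imaged by days 3–4, and limited evidence suggests that they last until about day 6, or day 12 with mannitol. Give 15% mannitol (30 mL/kg, intraperitoneally) 15 minutes before the virus, and adopt day 10 as the deadline. With habituation completed before surgery, record and trim on day 5, then record on day 9. Include untrimmed mice, and confirm on day 12 that the cells remain intact.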